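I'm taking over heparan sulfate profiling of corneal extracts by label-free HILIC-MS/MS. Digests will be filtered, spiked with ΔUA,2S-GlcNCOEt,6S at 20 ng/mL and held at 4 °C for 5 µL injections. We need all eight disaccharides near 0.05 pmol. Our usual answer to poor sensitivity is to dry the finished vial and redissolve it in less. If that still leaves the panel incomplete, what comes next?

Concentrating a finished vial enriches everything in it, including a reference chosen for its likeness to the targets. Where the reference itself supplies background, the proportion of true signal to false is fixed at the moment of mixing, and evaporation can't improve it.

So I need to see which disaccharide fails. I'd instinctively blame the labile trisulfated one, but ΔUA,2S-GlcNAc,6S sits one CH₂ from our standard. It would go on reading high while I used up scarce extract.

For this analyte the spike can determine the detection floor, costing about tenfold in material compared with the other seven. The cause may be an N-acetyl impurity, though that isn't settled.

My next move would be replicate injections of the standard alone, at full, half and quarter strength, after solvent and before any strong calibrant. If the analyte's peak falls in step, I'll adopt the lowest spike with precise areas, or try another lot, and recalibrate between 0.025 and 0.25 pmol with the spike matched throughout. Only clean spiked blanks would send me after sulfate loss, adducts, adsorption or suppression.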